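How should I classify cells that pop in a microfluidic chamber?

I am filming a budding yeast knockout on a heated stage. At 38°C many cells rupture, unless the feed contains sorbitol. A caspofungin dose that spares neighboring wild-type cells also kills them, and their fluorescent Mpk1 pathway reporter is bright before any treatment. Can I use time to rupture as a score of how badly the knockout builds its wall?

Rupture time reflects both the wall and the load on it. A knockout unable to release glycerol could give identical movies despite having reinforced its wall. Sorbitol would lower the load, while caspofungin would interrupt the reinforcement keeping it alive.

The most telling addition to your chip is the knockout carrying both gpd1Δ and gpd2Δ, with a gpd1Δ gpd2Δ control beside it. Removing just one gene may leave too much glycerol synthesis. See whether bursting, reporter activity and drug sensitivity subside.

Off the chip, measure internal glycerol per A600 in untreated knockout, wild-type and fps1Δ cultures. Also put washed log-phase cells in water at A600 0.7, with and without 150 µg/ml Zymolyase 20T, and track absorbance divided by its initial value.

If the knockout digests slowly, holds extra glycerol and is rescued, classify it under glycerol regulation, remembering that you have only inferred pressure. If it digests rapidly, has normal glycerol and still pops, a wall defect is reasonable. Until the three agree, label it "constitutive wall stress."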